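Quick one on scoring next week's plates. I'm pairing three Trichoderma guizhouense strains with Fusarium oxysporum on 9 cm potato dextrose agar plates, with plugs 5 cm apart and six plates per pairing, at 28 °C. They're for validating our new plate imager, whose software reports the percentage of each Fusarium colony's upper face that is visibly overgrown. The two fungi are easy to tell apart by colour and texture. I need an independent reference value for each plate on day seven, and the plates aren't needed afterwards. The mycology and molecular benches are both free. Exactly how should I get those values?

Start with what the software claims to measure, which is the share of a colony's upper face that looks overgrown. Your reference needs to measure that same visible area by a separate route. It does not need to show whether the Fusarium underneath is alive, or how much of each fungus is present.

That settles whether the free benches would help. Quantitative PCR measures DNA through the depth of a sample, and plating out small plugs tells you what survives. Either could disagree with a perfectly accurate imager, because a thin layer of Trichoderma can cover plenty of living Fusarium. Since you can easily tell the two apart by colour and texture, your eyes are the right instrument.

Next, think about the bottom of the fraction. The whole Fusarium colony includes the covered part, so outlining only the exposed part would give the wrong percentage. Its edge can normally be followed from the colony's texture and its outline seen through the base. The overgrowth itself must be judged from above. Outlining both areas is also more reproducible than guessing a percentage or assigning a grade.

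Finally, consider what could make the two readings agree or disagree falsely. Using the imager's own picture would share any lighting or distortion errors, and seeing its answer would influence your tracing. A separate photograph, scored blind, deals with both. Growth between readings is negligible if you take them together, and eighteen plates are few enough to trace them all.

On day seven, straight after imaging, photograph each coded plate from directly above with a separate camera, lid off and a ruler at agar height. Without seeing the software's results, outline in ImageJ the whole Fusarium colony, including its covered part, and then the visibly overgrown portion. Divide the overgrown area by the whole area and multiply by 100. You can be confident in that as your reference.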